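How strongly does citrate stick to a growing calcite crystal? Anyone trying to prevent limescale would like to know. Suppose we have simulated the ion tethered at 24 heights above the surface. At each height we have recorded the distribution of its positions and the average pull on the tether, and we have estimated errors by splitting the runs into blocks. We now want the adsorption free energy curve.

Imagine a Gaussian process meeting a point that lies off its curve. It can call the gap noise, or it can bend. Fix the noise at the block errors, and every larger gap demands bending, even when it comes from binning or an imperfect kernel. The length scale can then shrink until the adsorption well is lost among wiggles. Simulating longer will not remove that mismatch.

The remedy is to make the noise something we estimate. Take a squared exponential kernel, and differentiate it to obtain covariances involving forces. On the diagonal, add an unknown σf² for every histogram free energy and an unknown σd² for every force. Call this matrix C.

Next compute P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹, which eliminates each window's arbitrary zero. Here H labels histogram values by window, with zero rows for forces. Score the data y by ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ], include generous priors, and sample amplitude, length scale and both noises in log space. Average the resulting curves.

This has not been widely tested, and fixed noise may suffice with a well-suited kernel. You can check by comparing both fits with a well-sampled weighted histogram profile.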